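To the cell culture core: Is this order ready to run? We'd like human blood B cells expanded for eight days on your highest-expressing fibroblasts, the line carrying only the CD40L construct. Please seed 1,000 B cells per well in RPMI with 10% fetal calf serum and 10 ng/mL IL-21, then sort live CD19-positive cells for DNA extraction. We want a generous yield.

Feeder DNA in the extract is the usual concern, but your CD19 sort takes care of that.

We also look twice whenever a maximal stimulus is combined with other growth signals, since inputs that are useful separately can work against each other. In these cultures the troublesome partner is IL-4, which can lower viability and yield at just 1 ng/mL, especially on strong CD40L feeders. That penalty for strong feeders requires IL-4 to be present, however. Your medium has IL-21 as its only added cytokine, and this line isn't engineered to secrete any.

Without IL-4, high CD40L expression doesn't compromise viability, and it supports good expansion. We'll run the order as written, on the high expressers with 10 ng/mL IL-21, and sort on day eight.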